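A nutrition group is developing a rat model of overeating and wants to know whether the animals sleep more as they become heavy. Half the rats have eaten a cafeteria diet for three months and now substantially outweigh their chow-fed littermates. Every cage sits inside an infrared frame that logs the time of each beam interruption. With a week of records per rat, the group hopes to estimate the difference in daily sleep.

The usual approach counts long gaps between interruptions as sleep, but it assumes that scoring errors are equal in heavy and lean animals. In diet-induced obese mice, it can erase an EEG sleep excess of an hour or two daily, whether the cutoff is 20, 30, 40 or 50 seconds. That evidence is limited to male C57BL/6J mice, so rats need their own check.

A beam detects movement. Quiet wakefulness can therefore add false sleep, while movements during sleep can split a gap into pieces too short to count. For each animal, beam-scored sleep P equals EEG sleep S plus a net bias b. Averaging and subtracting gives:

Difference in P = difference in S + (mean obese b − mean lean b).

If obese animals sleep more but have a more negative bias, the terms can cancel. Larger bodies breaking beams more easily could cause this, although that is untested. Diet can also change sleep without a matching change in movement. Beam records alone cannot separate S from b, however many cutoffs agree. The procedure follows from this.

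1. Report existing counts as locomotor activity per rat, by light phase and in two-hour bins, stating that they cannot settle whether sleep differs.
2. Measure sleep with EEG/EMG in both groups, logging beams simultaneously.
3. Confirm that the equipment and housing preserve normal weight gain.
4. Calculate b = P − S for every rat in each phase.
5. Subtract mean lean bias from mean obese bias. Accept the proxy only if this error, allowing for its uncertainty, is small beside the expected effect.
6. Test any tuned cutoff on different rats.
7. If you add animals whose diet changed recently, regress each outcome on both current weight and percentage weight change.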